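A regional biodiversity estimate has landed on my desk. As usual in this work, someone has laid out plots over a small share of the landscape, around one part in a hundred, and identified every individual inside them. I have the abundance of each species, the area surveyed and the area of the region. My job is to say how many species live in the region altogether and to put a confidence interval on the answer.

These counts arise from plots that catch rare species only by luck. Fisher's variance, plateauing at α ln 2, ignores how little was surveyed; my real standard error will be three to five times larger.

After checking logseries fit, I'll solve s = α ln(1 + n/α) from my s species and n individuals. With surveyed area a and regional area A, I need ω = aα/n, S = α ln(1 + A/ω), U = S − s, x = a/(a + ω) and X = A/(A + ω).

Then Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x). I'll present S ± 1.96√Var(S) as conditional on the model.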